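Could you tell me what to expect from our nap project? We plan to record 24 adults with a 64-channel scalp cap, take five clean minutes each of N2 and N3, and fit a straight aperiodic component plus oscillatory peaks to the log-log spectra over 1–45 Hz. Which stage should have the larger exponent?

You are choosing a shape in advance, and if the data have a feature that it lacks, the fitted parameters will be pulled away from their proper values. That happens with intracranial sleep spectra, which bend at a knee. The knee drops in N3 and steepens a fitted line, although the exponent estimated with a knee hardly changes among sleep stages. There, knee frequency is the outcome to use.

For that objection to apply, however, the line has to be the poorer description. You are recording from the scalp and comparing only N2 and N3, and those are conditions in which the available evidence favours the straight model.

Expect the larger exponent in N3. Go ahead with your line and peaks, use identical settings for both stages, and compare the exponents within participants.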